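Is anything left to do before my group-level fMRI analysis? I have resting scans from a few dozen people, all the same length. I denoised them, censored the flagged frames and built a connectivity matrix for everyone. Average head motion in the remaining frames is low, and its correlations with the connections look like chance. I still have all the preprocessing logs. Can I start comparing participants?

First, rerun those correlations using each person's number of censored frames. Your motion average skips the frames you threw away, so it can look harmless while connectivity tracks data loss. Proportion retained needs testing too in general, but with equal scan lengths it gives an equivalent answer. Shuffle the counts across people, recompute the correlations for all connections, and measure the area shared by the real and shuffled densities, site by site if you have several. The customary target is above 95%. If either motion or data loss misses it, rethink your denoising or exclusions and recheck both.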